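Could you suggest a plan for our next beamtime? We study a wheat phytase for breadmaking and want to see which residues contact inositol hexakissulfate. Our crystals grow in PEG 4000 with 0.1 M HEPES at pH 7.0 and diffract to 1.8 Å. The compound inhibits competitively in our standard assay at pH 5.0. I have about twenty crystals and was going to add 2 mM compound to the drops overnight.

Save the crystals until you know how inhibition varies with pH. A sulfated mimic can weaken roughly a hundredfold across a few pH units, so inhibition at 5.0 cannot vouch for binding at 7.0.

Run IC50 curves from pH 7.0 down to 3.0 at one substrate concentration, [S], and measure Km at each pH. Convert with Ki = IC50/(1 + [S]/Km). For a ligand concentration [L], regard [L]/([L] + Ki) as best-case occupancy.

Choose the tightest-binding pH that spare crystals tolerate. Prepare fresh PEG solution with about 0.6 M buffer to resist drift and nearly saturating compound, then soak for 10–25 minutes. Your cryoprotectant needs identical pH, buffer and compound levels. If crystals crack, lower the pH gradually or soak more briefly.

Before listing contacts, confirm that omit density covers the whole ligand, using its axial sulfate to orient it. An isolated tetrahedral peak is probably a free ion, and an empty site should send you back to pH first. This strategy has had little testing across enzymes, so let your wheat data decide.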